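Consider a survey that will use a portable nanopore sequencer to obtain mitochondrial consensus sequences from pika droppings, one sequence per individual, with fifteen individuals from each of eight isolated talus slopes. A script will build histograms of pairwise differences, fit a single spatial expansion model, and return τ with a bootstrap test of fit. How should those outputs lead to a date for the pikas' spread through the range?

Two lineages that separated t generations ago differ at roughly 2μLt positions, where μ is the mutation rate per nucleotide per generation and L is sequence length. Close local relatives supply a peak at zero, while lineages tracing back to an expansion supply one near 2μLt. With generation time g in years, a peak's provisional age is therefore mode × g/(2μL).

Ancestry concentrated at two periods can produce two nonzero peaks, but the model has room for one. In strongly structured grey mouse lemurs, it passes regardless, and τ follows each site's dominant peak, yielding severalfold differences in date. The argument suggests the same risk for pikas, although the lemur result cannot guarantee it.

It follows that the curves themselves must be compared. Superimpose fit and observation for each polymorphic slope and for the pool. Pooling introduces between-slope differences, so require that a missed peak also appear within slopes. If it does, simulate successive expansions before interpreting τ, remembering that times borrowed from the peaks can demonstrate only plausibility. Then report both peaks, identify which each τ follows, and date them separately across slopes and plausible rates.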